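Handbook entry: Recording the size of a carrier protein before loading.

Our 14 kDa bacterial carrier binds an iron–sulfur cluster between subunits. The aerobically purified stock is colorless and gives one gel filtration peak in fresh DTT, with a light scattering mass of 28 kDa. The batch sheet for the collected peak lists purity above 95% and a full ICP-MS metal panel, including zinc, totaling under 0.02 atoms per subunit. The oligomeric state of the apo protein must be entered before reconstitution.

1. Read the metal content first. A colorless protein can purify as a dimer because zinc or another stray metal links the cysteines of its empty cluster site. When that is possible, assigning the apo state takes strong chelation, a cysteine mutant and cluster add-back. One bridge per dimer would require about 0.5 metal atoms per subunit, however. This peak contains under 0.02, so metal bridging cannot explain it and stripping is unnecessary.

2. Confirm that the run was reducing, because an intersubunit disulfide would also double the mass. Fresh DTT meets that requirement here.

3. Divide the measured mass by the subunit mass. Use the light scattering value, which does not depend on shape as elution volume does. Here, 28 divided by 14 gives two subunits.

4. Enter the apo protein as a dimer. Include the buffer and protein concentration, since association can depend on both.

5. Proceed to reconstitution with the stock as it is. Many proteins dimerize through their own surfaces, and these data support that ordinary reading.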